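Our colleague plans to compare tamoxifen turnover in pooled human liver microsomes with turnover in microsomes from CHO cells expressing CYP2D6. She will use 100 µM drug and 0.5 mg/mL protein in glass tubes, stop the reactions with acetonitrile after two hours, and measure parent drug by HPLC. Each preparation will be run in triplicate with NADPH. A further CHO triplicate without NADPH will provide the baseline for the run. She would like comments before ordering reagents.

A quick subtraction would credit the liver microsomes with substantial turnover even if they metabolized nothing. Under these conditions, roughly half the tamoxifen goes missing from liver microsomes without NADPH, while much less goes missing from CHO microsomes. Her baseline would turn that gap into apparent metabolism. Glass and matched protein do not remove the gap, and its cause is unknown. Using a liver baseline for both would instead hide real CHO activity.

I recommend these changes.

1. Add a liver triplicate without NADPH, so that each preparation has its own identically handled control. This is the essential change. It is a working practice, though it has not been tested side by side with shared controls.
2. Include a microsome-free blank, but do not use it as the baseline. Buffer alone also loses about half the drug.
3. Within each preparation, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / parent added. Call differences within replicate scatter unresolved.
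4. Report measured concentrations beside the nominal dose, because the controls do not stop the loss.
5. If background loss or scatter rivals depletion, quantify metabolites against authentic standards and subtract any found in that preparation's control. Treat the totals as lower bounds, and check metabolite recovery in both preparations before comparing them.

If she later wants to share a control, she should first incubate each preparation in triplicate without NADPH, using the assay's conditions, sampling and extraction. She should measure parent at the start and end against the same dose prepared directly in extraction solvent. Sharing is acceptable only if the difference between preparations and the scatter are both small relative to the depletion she needs to detect. This reveals unequal loss without explaining it.

For this run, she should order enough liver microsomes for both sets of tubes.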